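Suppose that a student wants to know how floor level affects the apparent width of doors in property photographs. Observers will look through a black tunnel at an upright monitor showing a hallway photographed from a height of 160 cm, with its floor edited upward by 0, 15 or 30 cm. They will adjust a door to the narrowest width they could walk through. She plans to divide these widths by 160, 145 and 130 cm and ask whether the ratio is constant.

Those divisors assume that observers place their eye level at the vanishing point. In such displays it can lie well above or below that point, depending on the scene, and it climbs as the floor is raised. A 30 cm rise may therefore remove considerably less than 30 cm from the eye height a person experiences.

That subjective eye height must be measured for every observer, photograph and floor level. After the width judgments, leave posture and apparatus unchanged and fix the door at 90 cm. The observer moves a thin horizontal line to perceived eye level six to ten times per condition, starting equally often from top and bottom. Randomize the pictures, and include a blank screen to expose bias unrelated to them. Then calculate

H = hD/d,

where h is the mean setting's on-screen height above that condition's door base, D is the simulated door distance and d is the screen distance.

Report width divided by H alongside width divided by geometric height, comparing floors within observers with confidence intervals. Conclude in favor of subjective scaling only if its ratio is clearly the steadier.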